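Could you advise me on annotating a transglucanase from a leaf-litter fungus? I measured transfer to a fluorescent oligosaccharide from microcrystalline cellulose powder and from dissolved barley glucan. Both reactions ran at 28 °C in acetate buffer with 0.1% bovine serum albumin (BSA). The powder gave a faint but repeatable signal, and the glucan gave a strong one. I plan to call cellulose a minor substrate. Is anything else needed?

Hold off on that annotation. With so little BSA, your enzyme may stick to the powder and reach few chains, depressing only the cellulose result.

First, run both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, holding the loading near 20 µl per 20 mg of powder. If enzyme is scarce, try 3% first. Improvement restricted to the powder implicates its surface, while improvement everywhere suggests a more stable enzyme.

Second, measure what the powder retains. At every BSA level, keep enzyme and powder in a humid box overnight without acceptor. Extract with buffer for about six hours and assay the extract on barley glucan. Divide by the activity of a powder-free control treated identically. If that fraction grows with BSA, adsorption is the likely explanation.

Finally, quote your ratio at the lowest BSA level that brings cellulose activity near its maximum, and give that level. The evidence comes from a single plant enzyme, so let your own curves decide, and avoid claiming intrinsic specificity.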